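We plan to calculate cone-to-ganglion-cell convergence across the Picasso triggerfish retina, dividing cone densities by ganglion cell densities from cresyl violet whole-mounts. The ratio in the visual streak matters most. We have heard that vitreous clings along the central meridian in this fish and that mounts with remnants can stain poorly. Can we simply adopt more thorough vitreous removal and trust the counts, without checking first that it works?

Adopt it, but check before counting. Convergence is C/G, cone density over ganglion cell density. If only a fraction f of ganglion cells is visible, you calculate C/(fG), so missing half doubles the ratio. Counts cannot reveal f, and a normal periphery cannot establish it for the streak. Mounts with remnants can stain too faintly to count, most likely through the vitreous itself, which makes extra cleaning sensible without assuring success. Compare staining along the meridian and at the peak with the periphery. Treat faint areas as missing, replace those mounts, and calculate ratios from evenly stained retinas.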